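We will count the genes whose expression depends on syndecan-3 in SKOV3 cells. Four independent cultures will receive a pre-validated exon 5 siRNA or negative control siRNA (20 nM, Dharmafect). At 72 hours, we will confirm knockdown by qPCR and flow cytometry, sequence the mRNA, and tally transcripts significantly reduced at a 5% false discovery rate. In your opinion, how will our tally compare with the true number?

An siRNA guides Argonaute to cleave a fully complementary mRNA, but the same guide also acts like a microRNA. Pairing between its seed, roughly nucleotides 2–8, and a 3′ UTR can be enough to lower a transcript modestly. Such short matches are common, so one siRNA at 20 nM can reduce tens to hundreds of unintended transcripts, with further downstream changes by 72 hours.

Would your controls separate these effects from those of losing syndecan-3? The negative control accounts for Dharmafect and the general burden of introducing an RNA duplex, but it has a different seed. Pre-validation, qPCR and flow cytometry establish that the intended target falls, without showing what else does. All four cultures receive the same sequence, so replication makes its off-target effects easier to detect. The 5% false discovery rate does not remove them either, because they are real expression differences.

Your tally will therefore probably overestimate the number of genes that depend on syndecan-3, possibly by a lot. Seed effects mainly push expression down, which is the direction you are counting, and they could outnumber the specific effects of depleting one cell-surface co-receptor. Incomplete knockdown and limited power will also make you miss some true genes, so the size of the net error cannot be predicted, and even a total that happened to be right would contain the wrong genes.

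I would add at least two siRNAs with different seeds and count the changes they share. Ideally, confirm these by rescue with siRNA-resistant syndecan-3 or by CRISPR interference. You can also check whether the reduced transcripts are enriched for 3′ UTR matches to your seed. As it stands, the experiment counts transcripts reduced by this particular siRNA.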